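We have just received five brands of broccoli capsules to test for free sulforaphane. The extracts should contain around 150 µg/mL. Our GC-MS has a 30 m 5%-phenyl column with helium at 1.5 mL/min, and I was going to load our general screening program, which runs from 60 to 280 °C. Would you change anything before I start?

Yes, pause the oven at 150 °C until sulforaphane has eluted, allowing at least 14 minutes. It can break down inside a hotter column. Keep the inlet at 225 °C, split 20:1, and the transfer line at 250–290 °C, since those brief exposures cost little.

Run a pure standard and view m/z 113 throughout. Column breakdown shows as a broad hump of 3-butenyl isothiocyanate just before sulforaphane, even when that product's early peak is tiny. The evidence is limited, so compare both programs for this hump and for response against an internal standard.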